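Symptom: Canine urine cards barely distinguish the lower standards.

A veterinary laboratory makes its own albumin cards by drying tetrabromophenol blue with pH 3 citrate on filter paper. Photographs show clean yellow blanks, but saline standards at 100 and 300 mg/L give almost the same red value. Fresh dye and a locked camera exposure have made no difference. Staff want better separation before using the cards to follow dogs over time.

Likely cause: The buffer is too acidic for paper. A dipstick pH gives an attractive blank but may deliver only a third to a half of the available slope.

Remedy: Make new cards with 100–250 mM citrate at pH 4, drying the 5–10 mM dye separately. Test them alongside pH 3 and pH 5 cards, with standards in triplicate, and record red values after 15 minutes. Select on steepness, linear range and detection limit. A tinted blank alone is no reason for rejection.

Check before use: Urine carries its own buffer, which can overpower the card and imitate protein. Prepare standards in both saline and pooled low-protein dog urine. If they disagree, try 500 mM citrate at pH 4, or return to pH 3, which can be appropriate in a buffered sample. Add only as much citrate as you need, because very strong buffer can halve sensitivity relative to weak buffer.

These settings derive from limited work with bovine albumin, so verify recovery by spiking urine from several dogs with canine albumin.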